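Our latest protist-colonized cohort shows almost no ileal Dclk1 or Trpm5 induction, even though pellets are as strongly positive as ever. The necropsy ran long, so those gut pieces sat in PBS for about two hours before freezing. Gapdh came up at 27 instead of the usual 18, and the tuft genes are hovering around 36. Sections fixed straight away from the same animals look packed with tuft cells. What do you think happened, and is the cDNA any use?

The RNA almost certainly degraded during those two hours in PBS, as ileum is rich in RNases. A nine-cycle Gapdh shift means roughly 500-fold less amplifiable template, which pushes the tuft genes to the detection limit. Your sections show that the induction itself worked.

I wouldn't use this cDNA for quantification. Values around 36 are mostly sampling noise, and neither normalization nor preamplification will restore the lost information.

Before discarding anything, run a few RNAs on a TapeStation or gel. A smear without clear ribosomal bands confirms degradation. If the RNA is intact, repeat the reverse transcription alongside a known good RNA, and test the existing cDNA at 1:10. An unchanged or earlier Ct after dilution points to inhibitors, which a column cleanup should remove. Re-extracting tissue that sat in the same PBS is unlikely to help.

You can still rescue the cohort with blinded DCLK1 counts on the fixed tissue. If you need transcripts, try RNAscope, or extract from paraffin curls with an FFPE kit and use amplicons under about 100 bases, treating controls identically.

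Next time, euthanize one mouse at a time and take the RNA piece first. Flush it with cold PBS and snap freeze within five minutes, or open it into ten volumes of RNAlater, which lets the necropsy run as long as it needs.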